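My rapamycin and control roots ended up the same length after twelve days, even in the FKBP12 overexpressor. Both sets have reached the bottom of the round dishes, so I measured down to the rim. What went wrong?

The roots ran out of plate. Once both sets reached the rim, you were measuring the space available, and any slower roots had time to catch up. Arabidopsis roots can grow around a centimetre a day once established, so twelve days is too long for a standard round dish. This run can't tell you whether the rapamycin worked.

You may be able to salvage something. If you have earlier photographs or tip marks, compare lengths from before any roots touched the edge. Otherwise, lift the seedlings out gently and trace the whole primary root, including any part running along the rim. Treat that as a hint only, because hitting the wall changes growth. Smaller shoots on the treated overexpressor would also suggest the drug was active.

Next time, germinate without drug and transfer evenly sized seedlings at four or five days to vertical 12 cm square plates, in one row near the top. Mark each tip at transfer, scan daily, and follow new growth for three to five days. Stop everything while the fastest controls are still at least a centimetre from the bottom. Round dishes will do for about three days if you keep the seedlings near the centre line, where there is most room.

Run wild type and the FKBP12 line, each on matched DMSO and on rapamycin, with at least three plates per treatment and about ten seedlings of each genotype per square plate. Doses of 1 and 10 µM are reasonable, added to agar cooled to about 50°C. Going higher may only add precipitate. Wild type usually responds weakly on plates, whereas the overexpressor should slow clearly. A plate of 1 µM AZD-8055 makes a useful positive control, since it inhibits TOR without needing FKBP12.

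On plates, rapamycin's effect on wild type can fade within a day or two, though it may last in your overexpressor. To check, divide each day's growth by that of the same line on DMSO that day. If the ratio climbs back towards 1, compare both lines over the first two days, since a longer total dilutes the effect.

If the overexpressor still keeps pace from day one with room to grow while AZD-8055 works, make fresh rapamycin stock, then check that your seed batch still expresses the transgene.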